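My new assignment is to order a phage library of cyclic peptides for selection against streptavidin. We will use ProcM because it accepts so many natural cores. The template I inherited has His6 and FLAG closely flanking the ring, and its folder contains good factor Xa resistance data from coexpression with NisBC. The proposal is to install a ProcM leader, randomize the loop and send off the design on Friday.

Replace FLAG with HA and verify cyclization by ProcM before ordering the library. That has to be my first job, since every member will inherit these tags and the enzyme encounters them as part of its substrate. The data in the folder only establish what NisBC accepts. With highly charged FLAG beside the ring, ProcM may produce no cyclic peptide despite the correct leader. I could then select linear binders for weeks while believing they were rings.

I'll make HA and FLAG versions of the template, capture by His6 and detect the other tag. Percent resistance is 100 times the signal after factor Xa divided by the signal after mock digestion. Leaving out ProcM and changing each ring-forming residue to alanine will give me the background.

Then I'll repeat the test on phage, with the precursor linked to the C-terminus of pIII so that it stays with the cytoplasmic enzymes before assembly. Support for HA comes from a single reporter design, so the order waits until our own template clearly exceeds background.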